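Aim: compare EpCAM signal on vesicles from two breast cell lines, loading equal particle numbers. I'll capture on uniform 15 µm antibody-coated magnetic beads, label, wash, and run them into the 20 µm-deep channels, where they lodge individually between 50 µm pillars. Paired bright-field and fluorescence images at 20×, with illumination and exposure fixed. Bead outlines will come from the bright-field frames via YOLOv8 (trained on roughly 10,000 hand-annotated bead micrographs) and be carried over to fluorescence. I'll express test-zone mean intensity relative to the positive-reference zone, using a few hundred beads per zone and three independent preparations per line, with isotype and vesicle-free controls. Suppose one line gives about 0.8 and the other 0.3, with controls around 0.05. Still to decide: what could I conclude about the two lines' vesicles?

My first question is whether the detector could create this gap by missing beads or outlining background. Uniform 15 µm beads, lodged singly in a shallow channel, are easy targets and look quite unlike 50 µm pillars. Because the outlines come from bright-field images, dim beads are as likely to be found as bright ones, so misses should mainly reduce the count. To drag 0.8 down to 0.3, roughly two-thirds of the detections would have to be empty background, for just one line and across three preparations. That is implausible, and a glance at a few overlays would reveal it.

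Could bead autofluorescence or sticky antibody account for the signal? The isotype and vesicle-free controls put those at about 0.05, well below both samples. Subtracting that leaves 0.75 and 0.25, a roughly threefold difference. Fixed imaging settings and a common positive reference make the values comparable.

I also need to consider what each bead adds up. Its brightness reflects both how many vesicles it caught and how much accessible EpCAM they carry. Equal particle loading removes the obvious input difference, but the lines may differ in the fraction of particles bearing the capture antigen. That limits any claim about molecules per vesicle, although it leaves the intended comparison of EpCAM signal intact.

Provided the three preparations agree, I would conclude that both lines release EpCAM-positive vesicles, and that the first gives about three times as much background-corrected EpCAM signal in the captured population at equal particle input. This could mean more EpCAM per vesicle, a larger share of captured EpCAM-positive vesicles, or both. I would need single-vesicle measurements to separate those possibilities, and I would not read 0.8 and 0.3 as percentages of positive vesicles.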